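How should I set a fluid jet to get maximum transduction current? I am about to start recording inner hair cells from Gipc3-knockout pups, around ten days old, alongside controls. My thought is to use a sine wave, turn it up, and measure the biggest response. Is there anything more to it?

Yes. These extra-rowed bundles yield more current after an excitatory step than with the sine wave alone, and turning it up can split them. Does a safe sine wave leave working channels unopened? I think it probably does. Are those channels in the extra rows? Possibly, though the step could instead change adaptation or mechanics.

Stay at an amplitude that keeps the rows together. In mutants and controls, run one burst, a step toward the tallest row, and a matching burst. Report both currents, with second over first as the gain.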